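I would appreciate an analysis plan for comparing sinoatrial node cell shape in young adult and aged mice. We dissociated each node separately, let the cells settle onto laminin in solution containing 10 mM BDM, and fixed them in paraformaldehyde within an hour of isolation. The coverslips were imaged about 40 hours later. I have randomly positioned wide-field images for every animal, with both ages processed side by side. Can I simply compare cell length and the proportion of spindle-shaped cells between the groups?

Yes, the ordinary comparison is appropriate. BDM becomes a concern when living adult mouse node cells are cultured in it for around 40 hours. They then shorten and round as they would without an uncoupler, although a few keep their fresh appearance. Such cultures call for 20 µM (S)-nitro-blebbistatin, which protects length and spindle fraction, whereas about 6.5 µM blebbistatin protects length with slight spindle loss. Reports from different labs are mixed, so check that in whole fields if you ever start culturing.

Your cells were fixed within an hour. They spent the wait as fixed specimens, with no opportunity to remodel in culture, so you have no reason to change the supplement or repeat the isolations.

1. Code the image files so that the person scoring them does not know the animal's age.
2. Write down how you will distinguish elongated cells, rounded cells and debris. Apply one rule to cells that overlap or cross the image border.
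3. Score every eligible cell in your random fields. For each mouse, calculate spindle percentage as 100 × elongated cells / all cells, with rounded cells in the denominator. Note the number of cells per field.
4. Calibrate the image scale and trace each cell's midline. State whether the length summary covers all cells or only elongated ones.
5. Reduce the data to one mean length and one spindle percentage per mouse, since the animal is your independent unit.
6. Compare the age groups, using Welch's t-test if the animal-level values are reasonably suited to it. Give differences with confidence intervals, and show every mouse on axes beginning at zero.

Describe the results as the morphology of freshly dissociated cells, and include the time to fixation in your methods. You can go ahead with the images you already have.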